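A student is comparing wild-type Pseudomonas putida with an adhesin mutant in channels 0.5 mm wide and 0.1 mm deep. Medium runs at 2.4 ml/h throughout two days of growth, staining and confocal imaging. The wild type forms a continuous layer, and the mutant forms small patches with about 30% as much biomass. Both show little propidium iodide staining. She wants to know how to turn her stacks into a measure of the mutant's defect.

Start from what a stack records. Its signal is attached biomass, A, plus any loose biomass, L, so the measured strain ratio is (A + L) for the mutant divided by (A + L) for the wild type. When flow is too gentle to remove settled cells, L can dominate a weak strain's signal and conceal part of its defect. That happens at stresses around 1 mPa, and it calls for an identical flush of all channels before imaging.

Whether L matters here follows from the wall shear stress, approximately 6μQ/(wh²). Take viscosity μ as 0.001 Pa·s, flow Q as 6.7 × 10⁻¹⁰ m³/s, width w as 5 × 10⁻⁴ m and depth h as 10⁻⁴ m. The result is about 0.8 Pa, hundreds of times higher. These shallow channels have been swept continuously, so L is negligible and the expression reduces to the ratio of attached biomasses.

She should use the stacks as they are, averaging fields within channels and comparing independent runs. The mutant forms about 30% as much biofilm under these conditions.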